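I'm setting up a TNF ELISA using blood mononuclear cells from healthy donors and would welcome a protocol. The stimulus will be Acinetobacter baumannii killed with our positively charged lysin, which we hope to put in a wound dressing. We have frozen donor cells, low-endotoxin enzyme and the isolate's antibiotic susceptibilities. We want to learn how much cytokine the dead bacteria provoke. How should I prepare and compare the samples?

Most people would start by spinning the lysate and filter-sterilizing it to protect the donor cells. That risks a false negative, because a positively charged lysin may bundle endotoxin and other stimulants into particles that even a low-binding membrane holds back. An ELISA cannot register a response to material the cells never received. Make unfiltered lysate your main stimulus, and establish sterility by culture.

1. Find an enzyme concentration and exposure that leave no survivors among washed bacteria in endotoxin-free buffer.
2. From one batch, prepare whole lysate, supernatant and supernatant passed through 0.22 µm. Try five minutes at 6,000 × g and note what you use, since this spin is unvalidated and may itself remove activity.
3. Culture 100 µL of each on agar, with carried-over lysin neutralized, at 37°C for at least one night. Blank plates indicate fewer than roughly 10 CFU/mL. If you see growth, start again with more enzyme or fewer bacteria.
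4. Resuspend the samples and add 20 µL to 180 µL of cells at your usual density, with an effective antibiotic. Give every donor all three fractions in a triplicate dilution series. Twenty hours is a starting point, but confirm that it suits TNF.
5. Include vehicle, lysin alone, lipopolysaccharide and filtrate from untreated bacteria. That last control can be strongly active even when the membrane strips your lysate. Check cell survival too.
6. Subtract each donor's vehicle TNF from their sample values. Provided the unfiltered response is clear and the dose response is linear, divide the difference between unfiltered and filtered values by the unfiltered value to estimate the loss. Repeat for whole lysate against supernatant.

Whenever a step costs activity, draw conclusions from the fraction before it. Support for this precaution is limited and comes from reporter cells, so your matched fractions will show how much it matters for TNF.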